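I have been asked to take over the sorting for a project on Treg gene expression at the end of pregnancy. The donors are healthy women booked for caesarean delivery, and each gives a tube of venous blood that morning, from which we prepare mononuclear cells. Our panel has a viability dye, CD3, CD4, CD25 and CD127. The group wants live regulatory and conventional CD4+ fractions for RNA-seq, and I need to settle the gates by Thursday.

The usual first choice would be CD25-high CD127-low for Tregs, so I should consider whether anything here argues against it. Pregnancy brings decidua to mind. In that tissue some Tregs carry CD127 and most CD4+ cells look like effectors. There I would select CD25-high CD26-low Tregs and take conventional cells across the CD25-low/intermediate range, including the PD-1-high ones. Even that would need a local check, because labs have had mixed results.

But every sample in this project comes from a vein. The concern belongs to cells in decidual tissue, and a donor being at term is no reason to extend it to her blood. The existing panel will do.

I will gate live, single CD3+ CD4+ cells, then collect CD25-high CD127-low Tregs and CD25-low CD127-positive conventional cells. As with any new sort, I will fix a little of each fraction and stain for FOXP3 and Helios to confirm its identity. I have no extra surface antibody to order, and Thursday's booking can stand.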